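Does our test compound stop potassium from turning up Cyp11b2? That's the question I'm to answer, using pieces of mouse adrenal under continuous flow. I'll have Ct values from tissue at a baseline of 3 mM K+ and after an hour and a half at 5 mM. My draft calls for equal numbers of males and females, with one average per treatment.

That single average would hide much of my signal. Female fragments respond to this step with about twice the transcript, but male fragments give no detectable increase, so mixing them dilutes the very effect I want to block.

I'll rewrite the draft around females. Before adding compound, I'll stimulate one adrenal per animal, keep the other at baseline, and compute 2^(−ΔΔCt) for each pair. Any males get their own analysis. No induction means I troubleshoot, and a clear rise in the females means I start the inhibition experiment with them.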